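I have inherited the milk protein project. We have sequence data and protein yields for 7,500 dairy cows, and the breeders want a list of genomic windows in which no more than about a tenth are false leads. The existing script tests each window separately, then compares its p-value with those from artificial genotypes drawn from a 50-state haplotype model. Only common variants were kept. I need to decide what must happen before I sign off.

A window tested alone absorbs signal from every causal variant correlated with it. Its artificial controls, or knockoffs, need to absorb just as much. Hidden Markov model knockoffs may underreproduce those correlations, which plausibly explains why they can exceed the target false discovery rate (FDR) with marginal p-values. Neither 50 states nor keeping only common variants protects me.

I will switch to sequential regression knockoffs, which are better calibrated for this score. After clustering tightly linked variants, I will regress each dosage in turn on correlated neighbors outside its cluster and their existing knockoffs, then add permuted residuals to the fitted values. I want five sets generated jointly, all tested like the real data with ancestry principal components.

Above all, I must validate generator and score together. I will simulate hundreds of traits with known causal variants and realistic effects on these cows' genotypes, run everything, and average the fraction of selected windows lacking a causal variant, scoring empty lists as zero. The breeders hear "about a tenth" only if that average supports it.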